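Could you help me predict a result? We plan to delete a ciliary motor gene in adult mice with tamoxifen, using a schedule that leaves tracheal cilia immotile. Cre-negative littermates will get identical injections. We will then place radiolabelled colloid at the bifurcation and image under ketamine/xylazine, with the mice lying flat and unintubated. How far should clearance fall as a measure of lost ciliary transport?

Most people would ask about tamoxifen's own effects, but both groups receive it. I am more concerned that you remove one contributor and read only a net outcome, which stays high if something else picks up the work. A protein can bind DNA almost as tightly after an important methyl group is removed, probably because the complex rearranges and regains the energy elsewhere.

Your mice will still be exhaling, and that alone drives mucus toward the mouth. Clearance may fall by only a fifth, tempting you to call the gene minor or the deletion incomplete.

You can't deduct a standard airflow rate, since airflow dominates in mutants and adds little in controls. Instead, give an anesthetic overdose, confirm death, and deposit the tracer straight away. Image both groups flat at 37°C and compare slopes over the first five minutes. Mutants should then clear essentially nothing, while controls retain most of their usual rate. Not every laboratory finds this pattern, so test it with a few living and euthanized mice of each genotype.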